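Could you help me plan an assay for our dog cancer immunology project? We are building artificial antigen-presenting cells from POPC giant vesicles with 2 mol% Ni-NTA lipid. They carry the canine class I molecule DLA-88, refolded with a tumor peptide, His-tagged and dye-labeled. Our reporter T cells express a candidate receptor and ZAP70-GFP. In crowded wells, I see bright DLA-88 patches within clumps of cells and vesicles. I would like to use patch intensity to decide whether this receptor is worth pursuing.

A quick patch count could credit your receptor with enrichment that the vesicles produced themselves. Refolded, labeled class I peptide-MHC can make Ni-NTA vesicles adhere and collect at their interfaces with no receptor present. The evidence concerns mouse and human molecules and comes from a single laboratory, so test whether DLA-88 behaves this way.

1. Most importantly, image DLA-88 vesicles alone at your intended loading. Start with 1.25–2.5 pmol protein per roughly 1.6 µg lipid in 200 µl, incubated for 30 minutes. Do likewise for any other protein you will include.

2. Run CD58 alone as a negative control, and mix CD58 vesicles with CD2 vesicles as a positive control. A clean negative does not clear DLA-88, because self-binding depends on the protein.

3. Subtract background and calculate R = I(contact) / [I(free A) + I(free B)] from mean intensities. Doubled brightness between equal coats is just overlap and gives 1. Protein values above 1, with a lipid dye near 1, indicate self-binding. Compare means over at least three preparations.

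4. If you also test purified receptor on vesicles, give that population a different label. Keep DLA–DLA and DLA–receptor contacts apart in the analysis.

5. Photograph existing patches before the cells go in, and dilute the vesicles if you need even coats. At a cell contact, divide by the free-membrane intensity of that single vesicle, leaving out places where it touches other vesicles.

6. Confirm recognition using a weaker peptide on the same DLA-88. Both enrichment and ZAP70 recruitment should decline. A self-binding batch can still support affinity-dependent responses, so do not discard it for that alone.

These steps will not tell you whether any self-binding is native or arises from refolding, dye or aggregation. If that matters, compare freshly size-excluded and mostly unlabeled protein, and titrate the density. Do not assume it also happens on living dog cells.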